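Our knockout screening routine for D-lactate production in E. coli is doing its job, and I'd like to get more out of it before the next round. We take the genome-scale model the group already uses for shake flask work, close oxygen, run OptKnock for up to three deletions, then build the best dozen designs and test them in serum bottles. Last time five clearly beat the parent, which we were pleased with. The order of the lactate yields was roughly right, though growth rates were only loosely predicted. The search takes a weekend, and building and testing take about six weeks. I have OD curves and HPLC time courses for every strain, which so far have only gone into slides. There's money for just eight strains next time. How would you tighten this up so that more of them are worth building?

I'd put those OD curves and HPLC time courses to work calibrating the model before the next search. Extract growth, glucose uptake and secretion rates for the parent and all twelve strains, then fit anaerobic uptake and ATP maintenance, which may still carry aerobic flask values. Those can overcharge fast anaerobic growth severalfold, understating growth and overstating fermentation products. Refit both the growth-associated and non-growth terms, letting the first fall to near zero, since anaerobic maintenance may barely change with growth rate. That pattern isn't universal, and knockouts may differ from the parent, so leave each strain out in turn to see whether the fit improves its prediction.

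Next, rank designs by their minimum lactate yield at 95 to 100% of maximum growth, using flux variability analysis. OptKnock assumes the cell picks the most favorable of its equally fast options, so some designs can grow just as well making ethanol. Try this on the old dozen first. If it separates the five winners from the rest, use it as your filter, or search directly with RobustKnock.

The other seven will show what to avoid. Unexpected byproducts suggest an isozyme or bypass, while poor growth argues for a higher growth floor. MOMA is a useful second opinion for freshly built, unevolved strains. Check too that each reaction deletion is achievable with the genes you plan to remove.

I'd spend about six builds on robust designs, preferably extending your winners to save cloning, and two on different mechanisms. Run the parent and current best alongside. Before discarding a slow but growth-coupled strain, try a few weeks of serial anaerobic transfer, which often improves growth and lactate productivity together.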